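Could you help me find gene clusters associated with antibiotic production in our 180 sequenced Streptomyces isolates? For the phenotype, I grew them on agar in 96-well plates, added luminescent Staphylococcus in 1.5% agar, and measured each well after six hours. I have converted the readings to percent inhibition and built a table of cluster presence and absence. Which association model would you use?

Redo the phenotype before modeling. Antibiotics that diffuse poorly can leave reporter cells glowing around an overlay's perimeter, so strains carrying the clusters you want may look inactive. Meanwhile, mere competitors can look inhibitory.

Apply the reporter in nutrient broth to fresh triplicate plates and read at 24 and 48 hours. Score a strain positive only when its light is no greater than the reporter-free blank mean plus four standard deviations. Verify that known strains separate, and confirm positives independently. Then fit that binary trait with a model that accounts for relatedness.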